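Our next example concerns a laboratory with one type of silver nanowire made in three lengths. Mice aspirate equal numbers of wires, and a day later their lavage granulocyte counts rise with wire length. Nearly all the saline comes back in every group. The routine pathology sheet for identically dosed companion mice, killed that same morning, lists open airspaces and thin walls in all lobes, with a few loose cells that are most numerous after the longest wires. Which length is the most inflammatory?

Most of you would start by sorting the groups by granulocyte count, and here you would be right. Multiply each animal's total cells by its granulocyte fraction, compare the groups with vehicle and with each other, and report the order with its uncertainty.

When would that let you down? Think of a long mineral fibre that leaves the lung congested, with thickened walls and clumps of cells. Saline may fail to bring those cells out, and the count can fall below that of a less harmful material. The explanation is unproven, but when unwashed tissue shows severe damage beside a modest count, you must refuse to call that fibre milder.

Now look at what we were told. The airspaces are open and the walls are thin throughout. There are no lesions to hold cells back, and what little the pathologist saw follows the counts. We have no reason to adjust anything or dose more mice. The longest wires rank highest, provided the differences exceed the variation between animals, and that conclusion applies to the first day after exposure.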